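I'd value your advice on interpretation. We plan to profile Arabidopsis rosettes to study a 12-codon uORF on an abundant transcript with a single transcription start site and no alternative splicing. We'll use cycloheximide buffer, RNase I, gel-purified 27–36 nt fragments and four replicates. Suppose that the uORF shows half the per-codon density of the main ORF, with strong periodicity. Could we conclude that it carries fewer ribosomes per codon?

Most people would first ask whether an isoform lacking the uORF inflates the main ORF's count, but your single transcript form rules that out.

The harder step is going from fragments of one size to all ribosomes. Whenever a method sees only one state of a machine that cycles through several, a low signal can mean either fewer machines or more time spent in an unseen state.

Your gel captures ribosomes with a filled A-site. Those thought to have an empty one leave about 21–25 nt and run below your slice, and cycloheximide doesn't eliminate them. They can be especially common near start codons, and possibly at stops and in leaders, though that rests on a single lab. Every codon of your uORF is close to both ends. The true ratio would therefore probably exceed one-half, and you might report a deficit that isn't there. Good periodicity says nothing about the missing reads.

Short footprints range from the usual minor share to roughly half, and evidence across labs is mixed, so test this on your own transcript. Purify about 20–38 nt, make sure that the short class is periodic too, and work out per-codon densities on both ORFs for each class and their sum. If the deficit survives in the sum, you can claim it for single ribosomes. Should you end up with long footprints only, give the ratio with its size window and say that true relative occupancy is probably higher, though perhaps only slightly.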